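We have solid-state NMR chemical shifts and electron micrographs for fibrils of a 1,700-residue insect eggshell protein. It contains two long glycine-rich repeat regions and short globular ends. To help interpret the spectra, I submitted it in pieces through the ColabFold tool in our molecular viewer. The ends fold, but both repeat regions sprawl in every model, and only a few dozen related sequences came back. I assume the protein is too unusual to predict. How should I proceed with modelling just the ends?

Keep the repeats for now. Your viewer uses ColabFold's MMseqs2 search, which can miss low-complexity regions, probably because it suppresses matches with biased composition. A few dozen hits therefore do not establish that relatives are absent. Jackhmmer may return hundreds of times more, and that can turn sprawling coil into a reproducible candidate fold.

1. Retrieve the alignments and count the sequences with a residue, as opposed to a gap, in each column. Look for a drop over the repeats. Agreement among your models cannot exclude this problem, since they drew on the same input.

2. Prepare pieces shorter than about 1,000 residues, without splitting domains or masking repeats.

3. Run Jackhmmer on each against UniRef90, small BFD and MGnify, and combine the results. Try minimum query coverage of 50% and minimum identity of 20%. These are starting values, so reduce the first if it excludes relatives of the short ends.

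4. Overlay the old and new depth profiles. This is the decisive check, because extra sequences at the ends do not fill the gap over the repeats.

5. Calculate five models using eight ensemble passes and apply Amber relaxation. Ensemble passes resample the alignment, so increasing recycles is not a substitute.

6. See whether one topology returns across models, fresh runs and both repeat regions. Retain it as a hypothesis even if pLDDT is only about 50, without relying on individual atoms.

7. Predict chemical shifts from the candidate and compare them with your fibril spectra. Check its dimensions against the micrographs, and report any mismatch.

Present both searches with depth and pLDDT for each domain, stating whether the fold depends on the alignment. This remedy has not been tested widely, and AlphaFold2 can build spurious solenoids from repeats, so your measurements should determine how much weight the model receives.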